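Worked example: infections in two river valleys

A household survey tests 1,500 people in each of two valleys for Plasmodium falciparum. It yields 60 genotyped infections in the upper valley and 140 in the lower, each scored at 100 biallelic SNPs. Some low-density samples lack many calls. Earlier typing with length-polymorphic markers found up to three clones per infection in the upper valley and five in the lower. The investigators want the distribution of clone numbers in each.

THE REAL McCOIL's categorical method estimates multiplicity of infection (MOI) from such calls, and the key decision is its upper bound, maxCOI. A large bound looks harmless, since homozygosity ought to exclude many clones. Yet at low transmission, single-clone samples with no heterozygous calls can be assigned values close to a bound of 20. Most estimates stay correct, but a few such errors raise the mean appreciably.

First, fit the valleys separately, each with the highest MOI that independent local typing credibly supports. Use 3 for the upper valley and 5 for the lower, keeping the starting value M0 within each. Without such records, report several bounds.

Second, check that every locus has the default 20 samples. The available totals are 60 and 140, since uninfected people contribute nothing.

Third, calculate each sample's missing, heterozygous and homozygous minor-allele fractions. Question high estimates with little heterozygosity, especially where many calls failed or minor alleles outnumber major ones.

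Fourth, compare observed heterozygosity with the average of 1 − p^m − (1 − p)^m over called loci, where p is allele frequency and m is the number of unrelated clones. At p = 0.5, two clones predict 50% and five about 94%.

Fifth, vary the bound and M0, and compare all individual estimates, including those of one. Homozygous samples that jump reveal artifacts. Samples at the bound with heterozygosity supporting more clones call for raising it.

The evidence is from simulations with known maxima, and the mechanism is uncertain. Field bounds can be circular or conceal complex infections, so the fifth step is essential.

Tight bounds do not suit high transmission, where even a bound of 20 can create a false peak in the mid-teens. There, consider varcoding: divide a sample's distinct non-upsA DBLα types by the number recovered per single-clone control, about 45. Expect it to undercount, by roughly a third with realistic gene dropout.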